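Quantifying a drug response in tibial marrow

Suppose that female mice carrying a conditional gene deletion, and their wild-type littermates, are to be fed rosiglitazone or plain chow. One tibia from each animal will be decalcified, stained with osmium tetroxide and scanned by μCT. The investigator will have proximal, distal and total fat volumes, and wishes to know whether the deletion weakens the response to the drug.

An osmium-stained tibia whose proximal cortex has ruptured gives low proximal and total fat readings, with no detectable loss distally. Even a strong drug effect can disappear in such bones. Averaging every specimen could therefore make the mutants seem resistant merely because more of their bones had ruptured, and well-stained distal marrow would give no warning.

Every set needs inspection, however it was stored or transported. Before segmenting, conceal the group identities, adjust the display until the faint cortex is visible, and page through the proximal cross-sections. Classify a bone as ruptured only if its wall is broken. Vascular canals and sparse stain do not qualify.

Next, count ruptures by group, batch and handling history. Measure fat on each side of the tibia-fibula junction, and compare ruptured with intact bones of the same genotype, diet and, where possible, batch. Distal values from ruptured bones may be retained if they agree.

Report the sample size for each region and show the all-bones analysis alongside, but judge the deletion's effect on proximal and total fat from intact tibiae.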